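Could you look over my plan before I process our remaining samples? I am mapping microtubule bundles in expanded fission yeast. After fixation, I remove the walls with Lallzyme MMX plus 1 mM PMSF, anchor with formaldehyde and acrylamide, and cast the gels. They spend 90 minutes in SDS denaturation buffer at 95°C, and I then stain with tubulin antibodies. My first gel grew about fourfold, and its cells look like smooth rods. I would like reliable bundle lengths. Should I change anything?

You can keep your protocol, including the PMSF.

That inhibitor would concern me if you were preserving a fluorescent protein's own signal with a very light proteinase K digestion. Under those conditions, Lallzyme's contaminating protease appears to do part of the homogenization, and blocking it can leave cells unexpanded or misshapen. The evidence for this is qualitative, and the mechanism is inferred.

Your gels spend 90 minutes in hot SDS. That homogenizes the cells by unfolding and separating their proteins, so you are not relying on a marginal dose of protease. Your antibodies also need the epitopes left intact. I would proceed as follows.

1. Fix every sample as you did the first, and reserve some unexpanded cells for measuring width and nuclear diameter.
2. Remove the walls as before, adding the PMSF just before use. Check an aliquot under the microscope, since leftover wall restrains swelling however you homogenize.
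3. Wash, anchor and cast with your existing recipes, keeping the times constant.
4. Denature for the full 90 minutes at 95°C with each gel submerged.
5. Wash out the SDS thoroughly, expand in water, and return the gels to PBS for staining.
6. Apply your primary and secondary antibodies and a nuclear counterstain. Leave the primary off one piece to assess background.
7. Expand again, changing the water until the gel diameter stops increasing.
8. Compare cell widths and nuclear diameters with your reference cells. Both ratios should be close to the gel's factor of about four. If you see hourglass shapes, improve wall removal.
9. Trace the bundles in three dimensions and divide their lengths by the cellular expansion factor for that gel. Summarize the lengths by independent culture.

If the ratios in step 8 agree for your first gel, go ahead with the remaining samples.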